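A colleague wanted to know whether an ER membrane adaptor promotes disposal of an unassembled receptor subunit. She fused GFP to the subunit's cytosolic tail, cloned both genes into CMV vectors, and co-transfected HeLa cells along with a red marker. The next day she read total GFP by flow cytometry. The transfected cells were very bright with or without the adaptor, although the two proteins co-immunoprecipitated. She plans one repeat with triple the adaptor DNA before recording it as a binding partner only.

The repeat should lower the substrate instead. An adaptor hands its target to the cell's own ubiquitination and extraction factors, and CMV can supply more target than they can probably handle. Extra adaptor would not add that capacity.

She should move the GFP fusion to a weaker promoter, such as SFFV U3, leaving the adaptor under CMV. Merely diluting the old plasmid can leave individual cells overloaded. She can try 50 to 500 ng of substrate plasmid per six-well well, with total DNA fixed, and keep the lowest dose quantifiable above autofluorescence. Adaptor titration comes afterward.

Using background-subtracted GFP in marker-positive cells, she should divide the signal with adaptor by the signal without, then divide by that same ratio for an unrelated GFP fusion in the same vector. If this fraction drops at lower expression, degradation was being masked, and she should work where it levels off. That check matters because saturation is an inference from limited evidence. A chase should confirm any loss, and a negative verdict needs a known sensitive substrate alongside.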